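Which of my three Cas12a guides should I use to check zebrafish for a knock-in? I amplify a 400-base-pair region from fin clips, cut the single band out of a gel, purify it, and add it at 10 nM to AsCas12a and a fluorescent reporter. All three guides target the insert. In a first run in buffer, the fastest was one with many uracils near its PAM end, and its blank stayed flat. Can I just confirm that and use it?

Your reaction receives a gel-purified amplicon, so the intended product makes up essentially all of its double-stranded DNA. You can choose in the usual way, by speed and specificity in buffer.

A uracil-rich seed would concern me if the enzyme had to find its target among abundant unrelated DNA, as it would in an unamplified fin extract. There, Cas12a loses time at sites carrying both a PAM and a matching seed. Guides can be slowed by severalfold different amounts even with equal numbers of such sites. Those with purine-rich, low-GC seeds, meaning the first eight spacer bases, tend to cope best, and uracil-rich ones tend to cope worst. Your amplification and gel step have removed that background, so there is no reason to demote your fastest guide.

Confirm it as follows.

1. Prepare purified product from a known knock-in fish and from a known wild-type fish, using your routine procedure.
2. Run all three guides in triplicate with each product at 10 nM. Keep the enzyme, guide and reporter concentrations and the temperature the same throughout.
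3. Include a no-target control for each guide, and carry a water control through the PCR to reveal contamination.
4. Record fluorescence until the positive reactions level off. Subtract the no-target curves and find the time to half of the plateau.
5. Keep the guide with the shortest half-time, provided that its wild-type and water controls stay near baseline.
6. Choose a read time at which positives and negatives are clearly separated, and include both controls on every genotyping plate.

If your current favorite wins again, use it. You do not need to redesign its seed, count genomic decoys or add a comparison in background DNA, because your buffer test already matches the conditions of the assay. Revisit the choice only if you later move to testing unamplified genomic DNA.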